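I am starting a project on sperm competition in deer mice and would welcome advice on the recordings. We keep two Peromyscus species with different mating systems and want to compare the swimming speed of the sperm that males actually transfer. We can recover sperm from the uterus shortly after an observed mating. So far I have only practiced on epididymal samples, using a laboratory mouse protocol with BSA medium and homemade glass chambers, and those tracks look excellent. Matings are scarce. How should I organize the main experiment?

Spend the first mating from each species on testing the chamber surface. In laboratory mice, epididymal sperm swim freely in BSA medium, yet most freshly ejaculated sperm become fixed to glass by their heads. Your practice samples therefore cannot tell you how uterine samples will behave. Whether deer mice share this behavior is something you need to check directly.

It matters because a pinned cell keeps beating and may be logged as motile while going nowhere. When a proportion f stays pinned throughout, average straight-line velocity drops to roughly (1 − f) of its free value. The stickier species would look slower, and keeping only its few free cells could bias the comparison too.

1. Prepare some bare chambers and some coated ones in advance. For a first candidate coating, immerse warm, clean slides and coverslips in melted 0.5–1% agarose in water, then drain and dry them.
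2. Mount the coated sides facing each other, about 100 µm apart. Rehydrate with medium at 37°C and draw off the excess.
3. Divide a newly recovered uterine sample between the two chamber types and film immediately.
4. Inspect the footage yourself, counting motile sperm that swim freely, those that catch and release, and those held throughout.
5. Choose one surface that keeps total attachment at roughly 10% or below in both species without weakening the beat. Bare glass is acceptable if it passes. If agarose fails, examine the film for gaps or move to poly-HEMA.
6. Fix a short interval from mating to collection to filming, since adhesion can shift with time.
7. Derive velocity and linearity from cells that never attach during their tracks, and list the attached proportion by male. Should it differ between species, see whether your conclusion survives putting the attached tracks back in.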